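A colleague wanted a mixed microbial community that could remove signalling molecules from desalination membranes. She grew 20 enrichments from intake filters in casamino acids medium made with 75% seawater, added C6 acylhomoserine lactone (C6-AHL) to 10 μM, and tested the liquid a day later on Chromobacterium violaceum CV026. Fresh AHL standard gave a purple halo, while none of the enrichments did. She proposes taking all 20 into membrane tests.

Adding signal straight to a culture is the usual approach, but this seawater medium can erase the CV026 response without any organisms in it. Her fresh standard shows only that the stock and reporter work. It says nothing about a day in the medium, so none of the enrichments can yet be called active. Buffering is not an assured repair, because both alkaline ring opening and reporter interference remain possible explanations.

She should keep the medium for growth and repeat the exposure with cells transferred to phosphate-buffered saline (PBS).

1. Incubate 10 μM C6-AHL in sterile PBS under assay conditions and confirm a strong halo. A parallel tube of sterile medium will show whether it explains her blanks.
2. Grow each enrichment for about a day. Centrifuge 0.5 mL for 5 minutes at 7,000 × g, draw off all liquid and rinse once in PBS.
3. Suspend the cells in 0.5 mL of 1× PBS containing 10 μM C6-AHL. Shake at 30°C and 150 rpm for up to 24 hours, treating sterile PBS with and without AHL identically.
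4. Confirm a final pH below 7.5, then spin out the cells.
5. Overlay LB agar with 5 mL of 0.7% agar containing a 1:100 dilution of overnight CV026. Fill 6 mm wells with equal supernatant volumes and leave for 24 hours at 30°C.
6. Accept diminished halos only if the incubated AHL control is distinctly purple.
7. Repeat hits after heating cells to 100°C for 15 minutes. Persistent loss points to adsorption or heat-stable activity.
8. Extract with ethyl acetate and measure AHL by liquid chromatography with mass spectrometry. Percent loss is 100 × (1 − sample signal / incubated control signal).

Confirmed communities can proceed to membrane tests. The others may still have activity that depends on secreted enzymes or more salt.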